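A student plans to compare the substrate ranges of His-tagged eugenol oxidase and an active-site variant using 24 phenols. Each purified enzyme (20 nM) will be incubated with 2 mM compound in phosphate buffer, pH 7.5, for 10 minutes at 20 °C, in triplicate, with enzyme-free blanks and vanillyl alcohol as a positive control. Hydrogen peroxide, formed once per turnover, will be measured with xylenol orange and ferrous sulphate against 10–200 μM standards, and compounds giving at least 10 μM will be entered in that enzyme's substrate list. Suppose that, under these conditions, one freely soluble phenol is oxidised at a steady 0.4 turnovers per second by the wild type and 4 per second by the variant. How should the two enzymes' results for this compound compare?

Start by converting the rates into peroxide. Over 600 seconds, 20 nM enzyme gives 12 μM for each turnover per second, so the wild type will make 4.8 μM and the variant 48 μM.

Depletion could compress that difference, but the variant uses only 2.4% of the phenol and about a fifth of the dissolved oxygen, consistent with the steady rates you describe.

The cutoff matters much more. Reaching 10 μM requires about 0.83 turnovers per second, roughly twice the wild type's rate. It will therefore fail the criterion despite each enzyme molecule turning over 240 times. Its signal also lies below the lowest standard, and the vanillyl alcohol control won't reveal that a slower substrate has been missed.

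The compound will appear on the variant's list and be absent from the wild type's, suggesting a newly acquired substrate when the variant really has a tenfold increase in an existing activity. Have the student report the wild type as below the quantification limit (under about 0.8 per second), then repeat it with 200 nM enzyme, which should give about 48 μM. Other compounds appearing on only one list need the same retest before any claim of a changed substrate range.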